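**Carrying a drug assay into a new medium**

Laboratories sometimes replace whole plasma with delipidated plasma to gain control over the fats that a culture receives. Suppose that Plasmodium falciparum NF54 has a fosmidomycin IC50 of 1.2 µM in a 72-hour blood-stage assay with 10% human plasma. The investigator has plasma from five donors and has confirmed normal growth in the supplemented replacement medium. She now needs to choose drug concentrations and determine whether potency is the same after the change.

Reusing the old dilution series seems reasonable, because fosmidomycin binds little protein and the parasite synthesizes its own isoprenoids. Once the drug inhibits that synthesis, however, a second supply becomes important. The parasite phosphorylates external prenols and attaches the resulting prenyl groups to proteins. Even one part plasma in ten provides appreciable protection, probably through geranylgeraniol. The investigator should therefore plan for an IC50 about three times lower after delipidation, however normal the untreated cultures look.

She begins by making whole and delipidated portions from every donation, so that each donor serves as their own control. The extracted portions are dialyzed free of solvent, and their medium receives 30 µM palmitate, 30 µM oleate and 6 µM cholesterol. None of these restores the lost prenols.

The new series is centered on 1.2/3 = 0.4 µM. Twofold steps from 0.025 to 6.4 µM give a sixteenfold margin in each direction, which she adjusts until the curve levels off at both ends. She then assays the paired media side by side and calculates:

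Shift for each donor = IC50(whole) / IC50(delipidated)

Overall shift = exp(mean of ln(shift))

Two controls test the explanation. Adding 5 µM geranylgeraniol should raise the IC50, by something like fifteenfold in albumin medium, so this arm requires higher concentrations. A prenol kinase knockout, where available, should be unresponsive to that supplement and little affected by delipidation. Its series must reach far enough down to capture an IC50 roughly an order of magnitude lower in plasma. If both lines shift equally, another cause, such as remaining solvent, should be sought.

The measured shift captures only part of the protection. Expect the knockout to stay more sensitive even after delipidation, possibly because extraction is incomplete or erythrocytes contribute prenols. Lipid-rich bovine albumin also contains geranylgeraniol, so neither medium gives a baseline without salvage.

The threefold figure rests on little evidence and serves only to position the dilutions until the investigator has her own ratios. It should not be extended to other drugs, including clindamycin, or to treatment outcomes.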